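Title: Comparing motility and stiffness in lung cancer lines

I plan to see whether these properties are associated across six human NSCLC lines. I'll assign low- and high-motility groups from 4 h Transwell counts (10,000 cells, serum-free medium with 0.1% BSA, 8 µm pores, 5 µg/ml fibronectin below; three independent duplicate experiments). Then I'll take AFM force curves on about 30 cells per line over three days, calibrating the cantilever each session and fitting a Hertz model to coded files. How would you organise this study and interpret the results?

Let's start with what Hertz had in mind: thick, uniform, elastic solids, indented slightly. Our cells are thin, layered and viscoelastic, so we need to ask whether those departures could reorder the lines.

Thickness matters most, because a flatter cell lets the probe feel the dish. With a 5 µm diameter bead indenting 0.5 µm, we would overestimate stiffness by roughly 30% in a cell 5 µm tall and 15% in one 10 µm tall. That differential could swap close neighbours, but would hardly erase the roughly twofold differences plausible between lines. We can probe the tall central region, record height and keep indentation within about a tenth of it.

Viscoelasticity makes the modulus depend on loading speed. However, cell stiffness rises only weakly with rate, so at one fixed speed we can reasonably compare apparent moduli.

So we can proceed as planned. We fix the motility grouping before decoding, measure every line on each AFM day in rotating order, and match coating, plating time, confluence and temperature. Four hours leaves little room for proliferation to affect the counts. We summarise curves per cell, then per day and line, and plot stiffness against the actual Transwell counts as well as by group. Our sample size for the association is six, so Spearman's correlation must reach about 0.89 in magnitude for two-sided significance. If softer lines cross more, we report an association with fibronectin-directed migration in this panel, without claiming causation. A weak trend would be inconclusive.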